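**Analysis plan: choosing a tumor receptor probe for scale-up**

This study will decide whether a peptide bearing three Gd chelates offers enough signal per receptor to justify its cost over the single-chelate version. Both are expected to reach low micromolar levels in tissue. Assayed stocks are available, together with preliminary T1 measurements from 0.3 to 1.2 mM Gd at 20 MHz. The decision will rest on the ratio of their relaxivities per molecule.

**Rationale.** We will not take the ratio from the preliminary slopes. Self-association can slow a peptide's tumbling and raise its relaxivity at high concentration. If only the monomer associates, the trimer could lose about half of its apparent advantage. Evidence for such association is limited and indirect, so both compounds will be tested.

**Measurements.** Each will be prepared at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd where soluble. Blanks and the two lowest levels will be replicated.

**Primary analysis.** Every sample will yield its own r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with T1 in seconds. These values will be displayed with uncertainties on a logarithmic concentration axis. A flat profile will justify one fitted slope. For a rising profile, we will take the dilute plateau or, if none appears, the lowest reliable value as a probable upper bound.

**Decision quantity.** We will report 3 × r1(trimer)/r1(monomer) from those values, stating the concentrations used. This ratio describes buffer behavior, so bound relaxivity, affinity and clearance will need separate assessment.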